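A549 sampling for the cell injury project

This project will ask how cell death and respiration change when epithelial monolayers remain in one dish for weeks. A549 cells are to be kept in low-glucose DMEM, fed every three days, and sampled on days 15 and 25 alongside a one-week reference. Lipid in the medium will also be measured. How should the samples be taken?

Late harvests undermine surfactant production assays, because these cultures secrete best around day 7. Here deterioration is the subject, so the dates are appropriate.

1. Seed all dishes alike and leave them unsplit, so that age is the variable.
2. Stain attached and floating cells with annexin V and propidium iodide, so that detached cells are counted.
3. Measure basal respiration in matched wells, to follow metabolic decline.
4. Record lipid in the medium as released lipid, since dying cells can contribute membranes.

Sample on days 7, 15 and 25 as intended.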